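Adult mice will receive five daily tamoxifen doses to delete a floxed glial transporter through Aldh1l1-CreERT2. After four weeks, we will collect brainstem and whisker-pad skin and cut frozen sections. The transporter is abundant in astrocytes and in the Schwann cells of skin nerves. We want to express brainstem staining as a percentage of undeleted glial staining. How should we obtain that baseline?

The draft carries a tool named for one cell type into a second tissue. Genes that identify cells in one organ are often active in different cells elsewhere. A Piezo2-driven receptor used to excite colon nerves, for instance, can impair breathing in female mice, probably by exciting lung nerves as well.

Skin nerves look like a convenient baseline, but if they also lose transporter, you will underestimate brainstem deletion. Aldh1l1 occurs in tongue Schwann cells, and this driver can reduce a floxed protein in tongue nerves. For whisker pad, that is a suspicion to be tested.

1. Take the baseline from the brainstems of tamoxifen-treated Cre-negative littermates.
2. Co-stain whisker pad for Aldh1l1 and the Schwann cell marker S100.
3. Outline nerves independently of the transporter, and compare its glial intensity between genotypes, using one average per mouse.
4. If staining is unchanged, confirm brain induction and test nerve for recombination before calling it spared.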